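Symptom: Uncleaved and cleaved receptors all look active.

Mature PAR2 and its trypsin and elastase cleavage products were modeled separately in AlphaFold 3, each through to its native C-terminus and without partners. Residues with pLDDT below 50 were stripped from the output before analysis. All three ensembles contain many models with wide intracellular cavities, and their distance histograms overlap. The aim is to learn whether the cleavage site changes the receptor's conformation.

Likely cause: The stripped residues may have been filling the cavity. The predictor can use the disordered C-terminal tail as a surrogate effector, and filtering the output conceals the tail while preserving its influence on the helices.

Check: Reopen the unfiltered files. Tally the models with an inserted tail and compare their widths with the remainder.

Fix: Remove the tail from the submitted sequence and rerun. Give all three forms one endpoint shortly after helix 8, retaining each form's own N-terminus. Collect about 100 models apiece from 20 seeds. Verify that helix 8 still folds and that moving the endpoint slightly changes little. Plot the 3.50 to 6.36 Cα distance against the 5.58 to 8.47 distance, alongside active and inactive experimental structures.

Interpretation: Lost opening points to the tail. Remaining opening may come from training bias or from the N-terminus docking in the ligand pocket, which even the uncleaved form can partly do. Compare the rerun forms with one another, and confirm differences experimentally, since model counts are not equilibrium populations.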